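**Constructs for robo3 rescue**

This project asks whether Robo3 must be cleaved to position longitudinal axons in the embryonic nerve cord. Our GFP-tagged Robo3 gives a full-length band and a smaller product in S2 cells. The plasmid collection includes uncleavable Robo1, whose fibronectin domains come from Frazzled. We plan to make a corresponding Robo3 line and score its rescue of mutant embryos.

Poor rescue by a Robo3-Frazzled chimera could be wrongly read as proof that shedding is required. In culture, this chimera is cleaved normally but loses detectable binding to RPTP69d, which raises Robo3 surface levels. Its behavior in flies is unknown, and the following redesign is a proposal.

1. Locate Robo3's cut by identifying the new terminus with mass spectrometry, because Robo1 is an unreliable guide.
2. Introduce small changes there, preserving the fibronectin domains where possible. Take care near the membrane, where RPTP69d may make contact.
3. Compare GFP blots at similar expression. Fragment divided by fragment plus full-length protein must fall, as must released ectodomain, to demonstrate resistance.
4. Confirm co-immunoprecipitation with RPTP69d and Slit, since losing either could weaken repulsion. Use the chimera as the RPTP69d negative control.
5. Divide detergent-free ectodomain staining by GFP fluorescence, with and without RPTP69d. Require a wild-type increase, because surface presence alone does not show normal regulation.
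6. Inject only constructs passing every check, then verify resistance in neural tissue, where processing may differ.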